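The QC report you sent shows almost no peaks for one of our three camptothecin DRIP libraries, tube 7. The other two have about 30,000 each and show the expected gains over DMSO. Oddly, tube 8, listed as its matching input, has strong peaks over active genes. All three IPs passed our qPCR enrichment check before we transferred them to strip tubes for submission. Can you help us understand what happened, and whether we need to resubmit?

Tubes 7 and 8 were most likely swapped, and you probably won't need to resubmit. A failed IP could explain a flat tube 7, but not strong peaks in its input. The swap could have happened during the strip tube transfer or during our library prep or indexing.

1. We'll check the index assignments against your submission sheet. If there's a clerical error, we can correct it and demultiplex again.

2. We'll compare both libraries with your other samples. If they were swapped, tube 8 should cluster with the camptothecin IPs and show the same gains over DMSO, while tube 7 should resemble an input.

3. We'll call peaks on tube 8 using tube 7 as its control. Roughly 30,000 peaks that largely overlap the other replicates would justify relabeling them and documenting the correction.

Please send any notes or photos of the strip layout, and keep your leftovers. Running qPCR on those at a positive and a negative locus could help locate the mix-up.

If tube 8 doesn't match the camptothecin IPs, we'd check the rest of the strip for a wider mix-up and remake that pair from your original material. You would only need a fresh IP if its identity stays uncertain and nothing is left.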